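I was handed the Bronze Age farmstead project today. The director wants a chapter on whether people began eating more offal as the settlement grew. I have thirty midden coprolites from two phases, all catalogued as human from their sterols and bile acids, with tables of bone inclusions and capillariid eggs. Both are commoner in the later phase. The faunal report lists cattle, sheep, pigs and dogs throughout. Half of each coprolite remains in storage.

Ordinarily I would compare the share of egg-positive specimens between phases, but that trusts the catalogue to tell me who was eating. Human-looking lipids can occur in coprolites dominated by dog DNA. If more dogs scavenged the later midden, I could get this entire trend with no change in anyone's cooking. There is no dependable error rate to correct by, so I need host DNA first.

I'll begin with the bony and egg-rich pieces but budget for all thirty. Checking only those would let me remove positives while leaving the rest of my denominator unexamined.

For the lab request, I need about 0.25 g from each core, given 15 minutes of bead beating and an overnight proteinase K digest at 35°C. Inhibitors come out by spinning in binding buffer at 4°C until clear, allowing 6–24 hours. Silica purification and library preparation follow, then around 2–4 million shotgun reads each.

I'll deduplicate reads of 24 bases or longer and make lowest common ancestor assignments against a wide database with human, dog and farm animals. My table will show dog reads (D), human reads (H) and D/(D+H). Lacking a validated boundary, I must judge those against blanks, midden sediment and coprolites of secure origin.

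Both species' reads need to be short, with C-to-T damage at their ends. I should also ask about butchery marks on the dog bones, think about later contamination and see which host the gut microbes suggest.

Only specimens with human lipids and matching authenticated DNA will enter the phase comparison. Dog-dominated ones get reported as conflicting and possibly canine. Failures become "human-like lipid profile, producer unconfirmed."

Then I'll recalculate from the microscope counts, whether or not parasite reads appear, remembering that capillariid eggs can record a meal without an infection. If too few human specimens remain, the chapter must say that the trend cannot be assigned to people.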